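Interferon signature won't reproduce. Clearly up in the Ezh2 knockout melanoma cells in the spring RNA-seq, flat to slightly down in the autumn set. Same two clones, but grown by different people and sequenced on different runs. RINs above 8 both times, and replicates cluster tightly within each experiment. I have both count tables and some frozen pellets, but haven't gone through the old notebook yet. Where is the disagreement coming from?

My best bet is culture conditions, since interferon genes respond strongly to handling. Tight replicates don't exclude that, and sequencing runs rarely erase one pathway.

- Density, harvest timing or mycoplasma may have shifted the baseline. Compare normalized Isg15, Ifit1 and Irf7 counts: high autumn controls suggest masking, while lower knockouts suggest a lost stimulus or response. PCR the pellets for mycoplasma and replace positive stocks.
- The clones may have adapted or been mixed up. Check Ezh2 reads, Polycomb targets and pellet H3K27me3, and return to early vials if these changed.

Start with the counts, then search the notebook for passage, confluence, serum lot and recent transduction. Check for monolayer versus 3D growth too, which may change which genes respond to Ezh2 loss. If nothing emerges, regrow everything side by side, with and without overnight interferon gamma (1 ng/mL), since Ezh2 loss may only prime the response.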